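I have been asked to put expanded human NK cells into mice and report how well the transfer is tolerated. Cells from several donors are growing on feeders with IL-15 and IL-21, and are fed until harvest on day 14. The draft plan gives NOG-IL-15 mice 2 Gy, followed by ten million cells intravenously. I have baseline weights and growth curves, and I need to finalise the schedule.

A hasty report would blame donors for weight loss that my preparation could cause. Cells taken straight from cytokines arrive activated and can make irradiated mice lose weight within two days, sometimes drastically. I will wash every culture on day 12 and withhold all cytokines, including IL-15, until injection. Two to four days of rest can prevent the reaction without reducing engraftment. I will also use 0.9 Gy on day 10, since even 1.5 Gy is hard on this strain. Results vary between labs, so I will pilot each donor beside irradiation-only controls, weighing daily.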